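In bacteriophage T4, mutants lacking both the head vertex protein gp24 and the surface protein Hoc lose more infectivity than other variants during hollow-fiber concentration and exchange into phosphate-buffered saline. This happens with a 750 kDa cartridge at room temperature and low pressure. Hoc is usually considered nearly irrelevant to stability, but assuming wild-type recovery will overestimate these strains' yield.

One possible explanation is that Hoc braces the head against flow and pressure. Alternatively, buffer exchange may remove protective ions or broth components. The most sensitive strains also share a major capsid protein substitution that the others lack, which could matter instead of Hoc loss.

After centrifugation and 0.22 µm filtration, size exclusion on Sepharose 4B gives infectious stocks of these mutants. However, it dilutes the sample and is not known to recover more phage, so compare methods before committing your stock.

1. Split small samples of mutant and wild-type lysate four ways. Leave one portion untouched, dilute one at least 100-fold into the final buffer, and process the others by hollow fiber and size exclusion. Match time and temperature, and use the intended pressure, flow and number of pump passes.
2. Measure infectious titers of inputs and outputs by replicate plaque assays on the same day. Include the permeate (liquid that crossed the membrane) and a cartridge rinse.
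3. Calculate recovery = (output titer × output volume)/(input titer × input volume), and compare mutant with wild type. Titer alone hides losses: a tenfold concentration with unchanged titer means 90% was lost.

If untouched lysate declines, shorten or cool the handling. If buffer alone causes loss, test another buffer, starting with phosphate-free saline containing 5–20 mM calcium chloride. If much of the missing phage is in the permeate, use an intact or tighter membrane. If much is in the rinse, add a recovery flush. If the remaining loss occurs only with hollow fiber, try lower flow, or use the column if it recovers more. If both methods lose phage but buffer alone does not, check for clumping or sticking to surfaces.

The tested T4 mutants that keep gp24 or Hoc are less affected, though which escape entirely isn't established. Run the same check for these, for untested T4 head variants, and for other phages with several capsid changes. Also measure recovery when dialyzing or otherwise filtering the sensitive mutants.

Skip processing when plain lysate serves your assay. Otherwise, keep hollow fiber for any strain that repeatedly recovers well with your equipment, buffer and settings.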